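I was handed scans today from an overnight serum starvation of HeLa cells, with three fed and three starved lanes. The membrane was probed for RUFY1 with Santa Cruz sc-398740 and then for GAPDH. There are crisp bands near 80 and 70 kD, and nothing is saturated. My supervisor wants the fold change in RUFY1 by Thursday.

The natural first move is to add both bands, since their sizes match the two isoforms. But this antibody's 70 kD band in HeLa survives RUFY1 knockdown, so it is non-specific. If steady, it would drag my fold change toward one.

I will box only the 80 kD band, subtract background sampled away from the lower band, divide by GAPDH, and scale to the fed mean. My label will read "long-isoform RUFY1", since I cannot claim a total. The evidence behind this is limited, so I will request a knockdown lane to check our lot.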